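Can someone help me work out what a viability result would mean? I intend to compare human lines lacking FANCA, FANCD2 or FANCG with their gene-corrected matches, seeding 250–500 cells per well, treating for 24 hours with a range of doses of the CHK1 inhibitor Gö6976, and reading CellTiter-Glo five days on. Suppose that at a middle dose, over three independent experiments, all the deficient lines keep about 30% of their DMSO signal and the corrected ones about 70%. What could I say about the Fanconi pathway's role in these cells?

A cell entering S phase with CHK1 inhibited fires extra origins, stalls forks and may reach mitosis with damaged DNA. Without Fanconi repair it should cope less well, and five days allows that damage to become death or arrest. Any brief effect on ATP should have faded by then. Deficient cells may grow more slowly anyway, but normalising to their own DMSO wells largely handles this, and slower cycling would tend to lessen sensitivity.

The cell also experiences inhibition of other kinases, notably PKC. That limits attribution to CHK1 until a knockdown or unrelated inhibitor agrees, but leaves the Fanconi dependence intact.

Adaptation to culture could heighten checkpoint reliance. However, each corrected line shares its partner's history, so an unrelated quirk would have to track correction of three different genes, which is implausible. Whether an animal behaves likewise is a separate question from what happens in these cells.

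The result would therefore show that a functioning Fanconi pathway helps these cells tolerate Gö6976, with its loss cutting relative viable cell yield from about 70% to 30%. Agreement across FANCA, FANCG and FANCD2 implicates the pathway as a whole, and is consistent with deficient cells relying more heavily on CHK1.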